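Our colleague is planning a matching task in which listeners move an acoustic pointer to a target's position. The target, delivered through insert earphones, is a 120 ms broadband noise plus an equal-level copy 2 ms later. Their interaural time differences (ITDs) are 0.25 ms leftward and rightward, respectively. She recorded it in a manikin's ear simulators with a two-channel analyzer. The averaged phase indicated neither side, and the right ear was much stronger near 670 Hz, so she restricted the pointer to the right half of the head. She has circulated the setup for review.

The pointer must cover both sides, because most matches should fall on the left.

The analyzer reading is accurate but local. For delay D and ITD magnitude T in seconds, the lead-side gain is 2|cos(πf(D+T))| and the lag-side gain is 2|cos(πf(D−T))|. Here the left ear has nulls near 220, 670 and 1,110 Hz, and the right has them near 290, 860 and 1,430 Hz. She should display the full bandwidth, where she will see the level advantage alternate. That pattern appears to provide little net pull, and the lead prevails. Her rightward expectation would suit D = T, when no frequency favors the lead-side ear.

Averaging also erased a timing cue. After cochlear filtering, ITDs tend toward the lead on rising envelopes and toward the lag on falling ones. She can estimate the effect of emphasizing rises from the manikin's waveforms.

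1. Record about 100 fresh tokens of the mixture, and split each ear's signal into gammatone bands between 0.2 and 1.5 kHz.
2. Use the Hilbert transform to obtain envelope and phase, then convert interaural phase differences to ITDs by dividing by 2πf.
3. Differentiate each envelope, subtract that derivative's overlap mean, and divide by its overlap standard deviation. This gives z for each band and ear.
4. Multiply the left and right values of 1/(1+exp(−z)) to weight each sample.
5. Form weighted ITD histograms from the complete recordings, average across bands and tokens, and look for a leftward shift and skew.

Without weights, the overlap histogram should sit near zero. With independent noises, adding weights should leave it in place. Listeners should also match independent-noise targets, so that subtracting those matches from the identical-noise matches estimates the overlap's effect.

This model is plausible but unproven, and it gives no perceived angle without calibration. She should pilot the pointer range, and permit two-image responses if she adds delays above roughly 4 ms.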